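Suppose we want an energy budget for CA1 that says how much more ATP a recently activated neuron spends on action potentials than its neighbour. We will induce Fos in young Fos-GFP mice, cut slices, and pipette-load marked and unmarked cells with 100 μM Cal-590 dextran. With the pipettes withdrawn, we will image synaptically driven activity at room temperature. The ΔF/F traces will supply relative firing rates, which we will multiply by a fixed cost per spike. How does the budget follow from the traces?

The groups are defined by a Fos reporter, and in this preparation marked cells give smaller peak ΔF/F for the same spikes. A shared conversion risks understating their energy use.

If responses add roughly linearly, integrated ΔF/F per second is S = qr, where r is firing rate and q is integrated signal per spike. At a fixed cost per spike,

ATP ratio = r(marked)/r(unmarked) = [S(marked)/S(unmarked)]/g,

where g = q(marked)/q(unmarked).

The traces alone cannot supply g. Patch and image neighbours of both kinds in several mice under your recording conditions, evoke 1, 3, 5, 7 and 9 spikes at 50 Hz, and divide each integral by the recorded count. This rescaling is unproven and requires the same g during the experiment.

Why are the peaks smaller? Less calcium might enter per spike, or brighter baseline fluorescence might shrink ΔF/F despite equal influx. Both ideas are untested, and this calibration cannot distinguish them. Either way, you need the same measurement.

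Build the budget from calibrated rates, carrying through uncertainty across mice, or from electrically counted spikes.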